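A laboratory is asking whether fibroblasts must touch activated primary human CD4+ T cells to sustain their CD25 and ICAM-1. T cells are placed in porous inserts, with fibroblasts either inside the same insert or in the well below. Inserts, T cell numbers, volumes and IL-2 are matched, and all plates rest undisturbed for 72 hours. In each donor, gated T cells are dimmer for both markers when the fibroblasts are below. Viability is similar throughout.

Question 1. When can a way of separating cells lower these markers in its own right?

Answer. This can happen when activated CD4+ cells are rocked or shaken for days, even with IL-2 supplied. The evidence is modest and laboratories' experiences differ, so anyone using agitation should check both markers against matched still cultures.

Question 2. Does this experiment need that additional comparison?

Answer. It does not, because the plates rested throughout. A membrane provides the separation, and the T cells settle in identical inserts where they remain free to cluster with one another. Motion cannot explain the dimming.

Question 3. How should the result be calculated and read?

Answer. Proceed with the standard paired analysis. For each donor and marker, calculate log2(separated / together) from the median intensity of live single T cells, then report the mean and its confidence interval. An interval below zero supports the usual reading of an insert assay, which is that contact with fibroblasts, or close proximity to them, helps sustain expression.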